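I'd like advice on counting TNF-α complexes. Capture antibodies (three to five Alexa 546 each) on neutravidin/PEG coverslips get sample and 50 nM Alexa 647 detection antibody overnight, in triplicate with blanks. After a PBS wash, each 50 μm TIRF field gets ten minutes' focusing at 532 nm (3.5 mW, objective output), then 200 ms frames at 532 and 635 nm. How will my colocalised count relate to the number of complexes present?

A complex is counted only if both of its labels still fluoresce when the frames are taken, so the light dose during focusing matters. Spreading 3.5 mW over a 50 μm field gives roughly 140 W/cm². At that intensity, each Alexa 546 is excited roughly 100,000 times per second, or tens of millions of times in ten minutes. Such dyes in plain PBS typically survive around 100,000 to a million cycles, implying bleaching within seconds to tens of seconds.

Having three to five dyes per antibody only about doubles the time until a spot disappears. Alexa 647 absorbs weakly at 532 nm, so it may also suffer over this exposure, but losing the capture signal is enough to destroy colocalisation. Blanks and triplicates cannot restore it, and dividing by surviving capture spots would leave a ratio based on almost nothing.

The colocalised count will therefore fall far below the number of complexes, probably close to blank levels, even though some red spots may remain. Focusing should be done on a sacrificial field or with an infrared focus lock, followed by immediate imaging of unexposed fields, ideally at 635 nm first. The count should then track complex number, subject to labelling and detection efficiency.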